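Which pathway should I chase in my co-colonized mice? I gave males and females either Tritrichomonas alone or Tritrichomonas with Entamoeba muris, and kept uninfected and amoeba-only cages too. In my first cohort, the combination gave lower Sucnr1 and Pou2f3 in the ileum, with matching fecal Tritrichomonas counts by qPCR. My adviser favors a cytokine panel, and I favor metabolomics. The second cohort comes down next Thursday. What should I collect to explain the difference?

Collect cecal contents, and measure protist burden there before paying for either assay. Fecal copies can remain level while the cecal population shrinks, perhaps because stool underrepresents mucus-associated protists. Cecal burden is what tracks ileal tuft transcripts. Protist qPCR on ileal contents often fails or scatters, and cecal succinate can remain high despite a weaker response, even in clarified supernatant.

1. Take cecal contents, feces and distal ileum from every mouse, including controls.
2. Extract DNA from about 150 mg of contents or feces, bead-beating before and after five minutes at 95°C.
3. Run rDNA qPCR for each protist against purified amplicon diluted from 10⁷ copies downward. Standard copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, because genome content varies between life stages.
4. Plot each animal's tuft transcripts against cecal and fecal copies separately.
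5. Fit expression against cecal burden, group and sex. This is the deciding comparison. One shared line supports a burden explanation, while a gap at comparable burdens suggests an additional mechanism.
6. Count DCLK1-positive cells along a whole distal intestinal roll. Examine the sexes separately, since counts may rise mainly in females and gut length mainly in males.
7. In further mice, give 100 mM succinate in drinking water for four weeks, with and without E. muris. Hyperplasia in both shows that the host can respond, although this dose could mask partial inhibition.

For now, report lower tuft marker expression despite similar shedding, with reduced cecal burden as the leading untested explanation. If the cecal data agree, write "associated with lower cecal burden." The evidence is limited and correlational, so reduced ileal succinate, microbiota changes and suppression remain possible. Genus-level qPCR also cannot separate succinate secretors from nonsecreting species or pseudocysts.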